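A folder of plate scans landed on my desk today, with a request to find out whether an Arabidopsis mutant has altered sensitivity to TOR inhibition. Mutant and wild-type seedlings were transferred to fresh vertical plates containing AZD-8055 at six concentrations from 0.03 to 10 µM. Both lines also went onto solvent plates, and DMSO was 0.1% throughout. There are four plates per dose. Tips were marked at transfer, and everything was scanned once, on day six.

The main job is to express six-day growth at each dose as a fraction of the same line's solvent growth, then find where each curve crosses one half.

Can I trust totals for that? They mislead when inhibition wears off partway through, as it can within a day or two with 10 µM rapamycin, possibly through precipitation. In that case I would need daily tip marks and daily ratios to the control to find when the drug was active. These plates contain AZD-8055, which gives sustained inhibition, so the endpoint is a fair measure and the scans are sufficient.

I will trace from each transfer mark to the final tip, calculate mean treated growth / mean control growth, and fit that against log concentration for each line. Then I will report the ratio of the two half-inhibitory concentrations, with a confidence interval that treats plates as the replicates. I expect wild type to fall somewhere near 0.6 µM. A clearly lower value in the mutant would indicate greater sensitivity, and a clearly higher one reduced sensitivity.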